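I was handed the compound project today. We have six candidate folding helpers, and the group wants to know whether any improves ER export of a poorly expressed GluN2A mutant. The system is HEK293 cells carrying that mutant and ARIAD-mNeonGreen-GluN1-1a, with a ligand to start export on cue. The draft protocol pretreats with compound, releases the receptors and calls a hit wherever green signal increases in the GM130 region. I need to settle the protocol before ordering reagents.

I should call hits from surface receptor one hour after release. Even healthy GluN1/GluN2A can get to the plasma membrane with no visible buildup in the GM130 region. A compound could therefore rescue my mutant completely and still fail the draft's test.

I'll give 1 µM release ligand for 60 minutes, fix for seven minutes in 4% paraformaldehyde, stain unpermeabilized cells with anti-mNeonGreen and a far-red secondary, and refix. My score per cell will be background-subtracted far-red signal over native green signal, scaled to released, vehicle-treated wild type. Every compound needs a no-ligand condition to reveal leakage. Hits will get an antibody-uptake assay, since slower internalization could also raise the score.

I shouldn't take the missing Golgi peak on trust, because support is thin and other groups' experience is mixed. My pilot will follow wild type with both stains, alongside GluN1/GluN3A at 0 and 30 minutes. If GluN3A receptors concentrate in the Golgi while GluN2A receptors show a gain only at the surface, I'll drop GM130 from the screen.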